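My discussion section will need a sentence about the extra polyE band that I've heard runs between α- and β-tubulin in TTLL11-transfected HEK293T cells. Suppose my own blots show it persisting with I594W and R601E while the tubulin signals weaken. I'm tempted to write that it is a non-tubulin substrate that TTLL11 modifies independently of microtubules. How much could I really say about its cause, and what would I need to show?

That hasty sentence would turn a likely explanation into an identification. The band is probably a separate protein that TTLL11 can modify without normal microtubule binding, but its identity is unknown. "Independently of microtubules" also overreaches, since both mutants retain some binding. I can be firm that they glutamylate tubulin poorly because they bind poorly, and that counting the extra band could disguise this defect.

To support the paragraph, I'll first run both mutants with wild type, E441G and empty vector, keeping enzyme expression comparable.

Next comes separation. My 10% gel will use the 40% acrylamide, 0.54% w/v bis stock, with 375 mM Tris-HCl (pH 9) and 0.1% SDS (Sigma L5750), beneath a 3.5% stack containing 125 mM Tris-HCl (pH 6.8) and 0.1% SDS. It will run at 150 V for 80 minutes, with 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS in the tank.

Then I'll align the polyE image with anti-α and anti-β staining, measure all three bands individually and calculate normalised tubulin activity from α and β alone. If I594W looks like wild type, I'll go back over the assignments and expression. If the extra band isn't visible, I'll check that both subunits fade with I594W, since it could be running with one of them.

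Finally, the controls will settle my wording. If the band is equally strong with empty vector and E441G, I'll call it background. If it needs active TTLL11, I'll say so, and explain that subtracting those controls cannot remove it. If a tubulin antibody stains it, I'll describe it as a possible minor tubulin form and still score it apart.

Assuming it needs active enzyme and neither tubulin antibody stains it, I'll write: "An unidentified polyE-reactive band between α- and β-tubulin persisted with I594W and R601E. It probably represents a separate protein whose modification does not require normal microtubule binding. We excluded it from all measurements of tubulin glutamylation."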